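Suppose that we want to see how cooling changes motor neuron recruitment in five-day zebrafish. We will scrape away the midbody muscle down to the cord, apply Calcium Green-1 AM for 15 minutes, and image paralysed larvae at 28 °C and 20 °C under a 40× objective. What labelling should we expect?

Notice that the plan treats overlying tissue purely as an obstacle. Where only the target cells reach into that tissue, it can serve as a selective entrance, and digging through it may admit label to everything beneath.

Motor neurons probably collect this dye through their axons in muscle. Scraping risks cutting those axons and loading interneurons, while the brief bath may leave somata dim. We should therefore anticipate a possibly faint, mixed population, in which interneurons silenced by cooling could pass for motor neurons dropping out.

Removing the skin alone is sufficient. Peel both flanks under 0.02% tricaine, leave the muscle whole, and apply 50 µg/mL dye in Ringer's solution for a full hour, protected from light. After thorough washing, expect roughly five in six local motor neurons to be labelled, with few other cells, although that estimate rests on sparse evidence from a substitute dye.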